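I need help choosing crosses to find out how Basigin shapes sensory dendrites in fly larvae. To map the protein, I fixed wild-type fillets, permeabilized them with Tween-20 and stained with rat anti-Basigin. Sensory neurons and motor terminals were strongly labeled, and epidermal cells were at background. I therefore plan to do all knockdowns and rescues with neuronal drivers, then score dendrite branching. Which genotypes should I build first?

Include epidermal drivers, and redo the expression map before committing to the crosses. Fixing first can hide epidermal Basigin from this antibody while leaving neurons and motor terminals bright. Your images therefore cannot exclude the cells on which the dendrites grow.

Put the primary on freshly dissected, living fillets for 15 minutes at room temperature, starting at 1:100 in detergent-free saline. Give three 3-minute PBS rinses, then fix for 18 minutes in 4% paraformaldehyde. Keep Tween-20, avoiding Triton X-100, for blocking, anti-HRP and anti-Coracle counterstains, and secondaries. Image fixed-first and no-primary siblings at matching settings.

Look for epidermal cell outlines and stretches of dendrite that overlap Coracle. Check the pattern against a Basigin GFP trap, since antibody can cluster proteins on live cells.

Signal along a dendrite may come from either cell type, so build neuronal and epidermal knockdowns in parallel, each with driver-only and RNAi-only controls. Verify epidermal depletion by live labeling, because fixed-first epidermis would look empty whether or not the RNAi worked. Let the branching phenotypes decide where to attempt rescue.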